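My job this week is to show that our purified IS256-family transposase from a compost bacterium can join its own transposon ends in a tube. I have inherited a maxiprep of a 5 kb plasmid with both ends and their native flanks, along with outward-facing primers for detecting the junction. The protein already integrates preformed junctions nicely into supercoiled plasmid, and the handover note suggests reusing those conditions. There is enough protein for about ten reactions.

First I will cut the donor once in its backbone, sparing both ends and flanks, before it meets any protein. A copy-out/paste-in transposase can favor supercoiled targets for integration yet form detectable Figure-eight junctions only on linear donor, so the inherited conditions could give a false negative. Cutting afterward cannot recover junctions that never formed. Linear donor will be my main condition, with equal supercoiled donor and a no-protein control beside it, all read by junction PCR. This preference rests on one enzyme, ISCth4, so the paired tubes will check it for mine.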